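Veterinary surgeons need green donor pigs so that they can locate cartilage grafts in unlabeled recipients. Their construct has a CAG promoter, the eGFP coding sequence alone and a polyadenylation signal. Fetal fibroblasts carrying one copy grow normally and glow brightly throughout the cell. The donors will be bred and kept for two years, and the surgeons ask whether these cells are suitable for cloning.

**1. When does a bright CAG reporter raise a particular concern in pigs?**
The concern arises when it encodes the histone fusion H2B-eGFP. Such animals may appear normal at birth and then become lame and ataxic, with degenerating axons, at three to five months. Overproduction of the fusion is suspected, although it has not been proved. Chromatin labeling is therefore better done with a dimmer, heterozygous IRES-H2B-eGFP insertion in the 3′ untranslated region of ACTB.

**2. Does that concern apply to the cartilage donors?**
It does not. Their construct encodes eGFP with nothing attached, which is why the whole cell glows. It supplies no extra histone, and pigs tolerate free GFP driven by CAG. Finding a graft does not require visible chromosomes, so there is no reason to redesign the reporter.

**3. How should the surgeons proceed?**
They should confirm the insertion and karyotype, then use a well-growing, evenly fluorescent colony for nuclear transfer. The founders need routine health monitoring, and their cartilage should be checked for fluorescence before grafting begins.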